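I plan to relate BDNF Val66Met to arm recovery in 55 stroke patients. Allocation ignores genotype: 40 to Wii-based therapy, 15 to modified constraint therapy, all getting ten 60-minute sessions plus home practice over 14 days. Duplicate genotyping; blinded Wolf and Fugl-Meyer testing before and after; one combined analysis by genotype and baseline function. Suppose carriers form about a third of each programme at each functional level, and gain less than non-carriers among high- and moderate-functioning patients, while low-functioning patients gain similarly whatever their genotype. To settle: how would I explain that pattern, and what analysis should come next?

Repetitive arm training works partly by strengthening surviving motor circuits, a process supported by BDNF released from active neurons. The Met variant reduces this activity-dependent release, so carriers may get less lasting change from the same practice.

Could pooling two therapies have produced the pattern? That would require carriers to be concentrated in the less effective programme. Here they form about a third of each programme at every functional level, so carriers and non-carriers receive the same mix of treatments. Any overall advantage of one therapy raises both genotype means equally, adding some scatter without biasing the gap. The combined analysis stands.

The most plausible explanation is that genotype matters when there is enough surviving circuitry to train. High- and moderate-functioning patients generally retain more corticospinal output, so their gains can be limited by how readily those connections adapt. In low-functioning patients, the damage itself probably sets the limit, leaving little room for a difference in BDNF release to show. This remains a proposed mechanism, since I am measuring neither tract integrity nor plasticity.

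Next I should test the genotype-by-baseline-function interaction directly, because a significant difference in one subgroup and none in another does not establish that the effects differ. For each scale, I will regress the post-treatment score on baseline score, carrier status and their interaction, adding therapy as a covariate to improve precision. Wolf times should be log-transformed. Keeping baseline function continuous makes the best use of roughly 18 carriers, who would otherwise be split into groups of about six.

I will then plot the estimated carrier difference across baseline function, with confidence intervals, and check whether Wolf and Fugl-Meyer agree. A supported interaction would mean that Met carriage is associated with smaller training gains mainly in patients with more residual arm function.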